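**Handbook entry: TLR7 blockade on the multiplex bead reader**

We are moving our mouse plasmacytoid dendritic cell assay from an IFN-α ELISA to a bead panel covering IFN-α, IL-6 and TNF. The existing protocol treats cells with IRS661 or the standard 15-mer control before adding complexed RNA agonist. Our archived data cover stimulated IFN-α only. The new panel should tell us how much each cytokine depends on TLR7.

1. Retire the 15-mer. It can induce IL-6 and IFN-α unaided and boost stimulated IL-6, overstating blockade while looking inert on stimulated IFN-α. The evidence is narrow, but our archive could not reveal this behavior.
2. Obtain a tested IRS661 scramble, or screen two. Match its 20-base length, composition and full phosphorothioate backbone so that the chemistry is comparable. Exclude the 5′ inhibitory motif, CpGs and guanine runs, which can carry activity.
3. Dose both oligos at 1 µM. Revalidate any increase, because nonspecific inhibition can appear.
4. Plate vehicle, scramble and antagonist with medium, transfection reagent alone and complexed agonist. The first two conditions expose direct stimulation.
5. Read every analyte everywhere, because passing on one cytokine does not clear another.
6. Require baseline values without agonist and stimulated scramble-to-vehicle ratios tightly around one across independent cultures, since scrambling guarantees nothing. Replace stimulatory scrambles and titrate down inhibitory ones.
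7. Subtract the unstimulated vehicle baseline, then compute 1 − (antagonist / reference) against both vehicle and scramble. Disagreement means the control is affecting the answer.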